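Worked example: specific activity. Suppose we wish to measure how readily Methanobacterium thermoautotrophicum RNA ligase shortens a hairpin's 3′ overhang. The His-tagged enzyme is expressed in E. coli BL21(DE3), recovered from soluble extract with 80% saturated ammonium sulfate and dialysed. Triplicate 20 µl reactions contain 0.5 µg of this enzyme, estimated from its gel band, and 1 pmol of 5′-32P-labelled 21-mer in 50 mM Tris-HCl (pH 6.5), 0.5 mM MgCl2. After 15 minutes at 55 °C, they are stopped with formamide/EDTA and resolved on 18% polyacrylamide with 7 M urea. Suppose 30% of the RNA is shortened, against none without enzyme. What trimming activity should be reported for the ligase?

The enzyme carries a His tag, but no affinity step was used. Ammonium sulfate at 80% saturation precipitates most soluble proteins, so this preparation is essentially concentrated E. coli extract. Dialysis retains its ribonucleases, including 3′ exonucleases that readily shorten single-stranded overhangs.

Could these account for the result? The amount converted is only 0.30 × 1 pmol = 0.3 pmol, well within the reach of trace nuclease. Magnesium is present, and incubation at 55 °C does not ensure that host enzymes are inactivated before they act. Estimating the ligase from its gel band establishes its mass without identifying the catalyst, while the no-enzyme control omits ligase and contaminants together.

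The arithmetic gives 0.3 pmol ÷ 15 min ÷ 0.0005 mg = 40 pmol per minute per mg of ligase. However, anything from none to all of that activity could belong to the ligase.

To assign it, purify the protein by nickel affinity and a second step such as size exclusion, checking that trimming follows the ligase peak. Assay an identically prepared empty-vector extract and, ideally, an active-site mutant. Also confirm that the product is truly shorter, since circularised RNA of this size can migrate faster than its linear form.

**No specific trimming activity can yet be reported for the ligase.** The data show only that the crude preparation converts about 0.02 pmol of RNA per minute per reaction.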